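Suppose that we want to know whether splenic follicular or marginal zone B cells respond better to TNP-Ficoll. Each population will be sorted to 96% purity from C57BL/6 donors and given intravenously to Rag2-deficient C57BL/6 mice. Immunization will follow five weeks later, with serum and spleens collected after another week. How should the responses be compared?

Rejection can be dismissed, since the hosts share the donors' background and lack lymphocytes.

Notice instead the long interval between defining the populations and testing them. Cells filling an empty compartment may change identity or be outgrown by rare companions, leaving one population credited with another's work.

This can happen with peritoneal B1 cells, although laboratories disagree. B1a recipients can acquire B1b cells and match the IgM response of B1b recipients, so both subsets need counting in each mouse. For our splenic cells, that is grounds for suspicion: if follicular recipients gain marginal zone cells, a real difference could shrink.

Check by counting live splenocytes from every recipient. Gate CD19-positive cells, separate the subsets by CD21 and CD23 against an intact spleen, and convert the fractions to absolute numbers. Compare groups directly if they have kept their sorted identities. If they have mixed, plot each animal's TNP-specific IgM against each subset count, examining trends within groups, instead of dividing by total B cells.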